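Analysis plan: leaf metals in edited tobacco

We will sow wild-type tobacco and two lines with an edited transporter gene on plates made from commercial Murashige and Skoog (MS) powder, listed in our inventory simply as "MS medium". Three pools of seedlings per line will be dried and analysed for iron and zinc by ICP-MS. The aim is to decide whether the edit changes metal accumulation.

Before sowing, we will read the powder's complete formulation for citrate, including ferric citrate. Standard MS has none, but one product reportedly contains 50 µM. In 10-day Arabidopsis seedlings, citrate lowers iron and can expose a mutant's otherwise unclear zinc deficit, so a common medium does not guarantee that its effect cancels. Whether tobacco responds this way is not established, which is our reason for checking.

If citrate is absent, we will use the powder. If it is listed or the formulation is withheld, we will also prepare standard MS from individual salts with Fe-EDTA. We will divide one batch, add citrate to 0, 50 and 100 µM, adjust each portion to pH 5.7, and grow all lines on all four media.

We will calculate edited-to-wild-type ratios for each metal and test the genotype-by-citrate interaction. Stable ratios will justify keeping the powder. If the powder alone differs, we will look for another ingredient. If ratios move with citrate, we will report the edit's effect together with the citrate concentration and seedling age.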